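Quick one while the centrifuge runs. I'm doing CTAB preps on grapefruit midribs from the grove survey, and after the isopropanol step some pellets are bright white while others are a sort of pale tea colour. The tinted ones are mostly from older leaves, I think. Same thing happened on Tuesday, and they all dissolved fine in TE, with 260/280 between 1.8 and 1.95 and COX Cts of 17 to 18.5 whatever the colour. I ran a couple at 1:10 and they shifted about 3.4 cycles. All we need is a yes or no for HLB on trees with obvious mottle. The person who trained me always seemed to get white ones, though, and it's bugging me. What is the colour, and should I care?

The colour is almost certainly oxidised polyphenols, and you needn't care for this job. Older leaves tend to carry more phenolics, which brown during grinding and come down with the DNA. Your trainer may simply have used younger leaves.

The only real concern would be PCR inhibition, and you've already checked that. A tenfold dilution should cost about 3.3 cycles, so 3.4 is right on target, and your COX Cts are steady regardless of colour. Carry on running them undiluted, and keep choosing mature, mottled leaves, since those are good tissue for finding CLas.

If you'd like whiter pellets next time, these usually help:

- Include 1 to 2% PVP-40 in the CTAB buffer to bind phenolics.
- Add beta-mercaptoethanol fresh on the day, at 0.2 to 1%, in the hood.
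- Keep to about 100 mg of midrib per mL of buffer, and get the ground tissue into it before it thaws or browns.
- Repeat the chloroform extraction if the aqueous layer is still murky or strongly coloured.

The sample worth a second look is one whose COX comes up two or three cycles later than usual, or a negative from an obviously mottled tree. Rerun that at 1:10, and extract fresh leaves if it still looks wrong. Today's pellets can go straight on to the ethanol wash.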